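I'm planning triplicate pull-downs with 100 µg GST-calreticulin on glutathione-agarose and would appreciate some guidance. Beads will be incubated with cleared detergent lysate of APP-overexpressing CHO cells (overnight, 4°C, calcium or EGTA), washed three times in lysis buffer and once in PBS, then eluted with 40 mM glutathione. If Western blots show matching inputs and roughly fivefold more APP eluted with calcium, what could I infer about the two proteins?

Let's track APP from the lysate. Matching inputs tell us both tubes start alike. Overnight, APP can bind calreticulin, join it through another protein, or stick to GST or agarose. With abundant bait and overexpressed APP, some sticking is likely. However, both tubes have the same tag and beads, and equal background would shrink our ratio. To create a fivefold difference, the sticking itself would have to be strongly calcium-dependent, which we have little reason to expect from GST or agarose. A GST-only pair would confirm that.

Next we wash, losing free APP and weak complexes, so we keep calcium or EGTA in the respective lysis-buffer washes. The brief PBS rinse could lose some calcium-dependent complex, but that would also understate the difference.

Then glutathione, buffered to about pH 8, releases the bait and its passengers, leaving much of the bead-stuck APP behind. Could unequal bait recovery explain the result? It would need to differ about fivefold, and GST binding to glutathione doesn't require calcium. Staining the eluted bait will check this easily.

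We can infer that APP associates with calreticulin in this extract, and that calcium favours the association. We can't say the contact is direct, because other lysate proteins could bridge them, or say which component senses calcium. The fivefold figure describes recovery and is not an affinity ratio. Purified proteins would test direct binding, and endogenous co-immunoprecipitation would support an association in cells.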